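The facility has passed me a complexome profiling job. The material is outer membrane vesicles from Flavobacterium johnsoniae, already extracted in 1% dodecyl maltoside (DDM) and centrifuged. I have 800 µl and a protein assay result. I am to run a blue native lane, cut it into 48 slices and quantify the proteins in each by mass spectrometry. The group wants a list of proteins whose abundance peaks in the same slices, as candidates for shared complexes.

Matching profiles only works if proteins form peaks. Vesicle extracts can smear down the lane, and then even abundant partners would give broad profiles that I could not distinguish from their neighbours. Excess lipid is the likely reason. Having been solubilised, it will have survived the centrifugation, and I doubt that another spin or a desalting column would shift it. I should wash the extract on an ultrafilter before committing instrument time.

First I will put 100 µl aside untreated. Working cold, I will bring 400 µl to 4 ml with native sample buffer containing 0.5% DDM, then concentrate it to 400 µl again. I will try 3,000 × g in short bursts, with gentle mixing between them.

The membrane needs to be regenerated cellulose with a 100 kDa cutoff. A finer one is tempting when I want a full protein inventory, but DDM micelles are around 70 kDa and would pile up with my sample.

I will keep half of the retentate and take the rest through another tenfold dilution and concentration, this time using 0.1% DDM. Then I will assay the protein in all three samples. Coomassie G-250 goes in at the last moment, at a quarter of the detergent concentration, which means 1 µl of 5% stock for 40 µl in nominally 0.5% DDM.

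A pilot gel with equal protein loads will decide which sample gets sliced. I want the least handled one that has tight bands. That check matters because the approach rests on visual comparisons in a single species, without lipid measurements. I will also analyse the filtrates for small proteins and look for new subcomplexes, since either would affect the partner list. Masses assigned from soluble markers will be approximate.

If every lane still streaks, I will fractionate the extract on a glycerol gradient containing detergent and run the fractions of interest.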